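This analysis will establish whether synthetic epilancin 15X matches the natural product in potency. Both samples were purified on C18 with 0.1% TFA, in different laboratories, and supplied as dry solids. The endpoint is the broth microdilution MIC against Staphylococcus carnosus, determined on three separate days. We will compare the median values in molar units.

These MICs arise from peptides that leave the column paired with trifluoroacetate, which survives drying. Amounts too small to affect growth can still make epilancin 15X appear considerably weaker, and unequal residues could mimic a difference between sources. Both samples will therefore undergo three identical cycles of dissolution in 2 mM HCl (3 mL per mg), freezing and overnight lyophilization. Only afterward will they be dissolved in sterile water and quantified. The comparison will include exchanged material alone, since adjusting for salt weight does not remove the bias. An isolated twofold gap will count as assay variation.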